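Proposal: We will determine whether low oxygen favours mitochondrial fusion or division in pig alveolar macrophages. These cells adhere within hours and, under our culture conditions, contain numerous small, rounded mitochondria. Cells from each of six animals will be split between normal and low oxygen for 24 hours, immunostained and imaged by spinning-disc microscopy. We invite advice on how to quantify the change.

Review: Variation between animals is the obvious objection, but splitting each animal's cells between conditions answers it. What remains is that structures would be identified by contour alone, which lets different objects of similar shape into the count. Plant geminiviruses offer an example. Their particles are two fused shells, yet mutants unable to make the junction still yield pairs of separate shells that pass for correct assembly.

Here, a budding mitochondrion or two adjacent fragments could pass for one elongated organelle. Since rounded controls lie near the minimum of form factor, the standard shape index, either would raise the score, and division would be called fusion.

In human macrophages under lactic acidosis, form factor can rise while mitochondria get smaller, probably through budding. For hypoxic pig cells this is only a suspicion, which an independent size measurement should settle. Please add transmission electron microscopy at 24 hours, measuring the maximum diameter of 100–150 profiles per condition across the animals. Compare full distributions, because sections cut at arbitrary angles. State in advance that smaller profiles will count as support for fragmentation even if form factor rises, and that elongation will require longer profiles and unbroken tubules.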